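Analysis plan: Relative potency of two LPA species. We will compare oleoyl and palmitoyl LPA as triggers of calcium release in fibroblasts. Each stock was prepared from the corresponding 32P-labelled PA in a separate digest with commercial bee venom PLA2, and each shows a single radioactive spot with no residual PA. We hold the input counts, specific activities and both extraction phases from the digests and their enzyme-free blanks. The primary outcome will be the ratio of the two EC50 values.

A phosphate label reports only on lipids that still have their phosphate. Venom PLA2 preparations can dephosphorylate some LPA, apparently through a contaminant, leaving monoglyceride that autoradiography cannot detect. Doses calculated from PA consumed would then inflate each EC50, and unequal losses would distort the ratio. Because no typical loss is established, each stock will be assessed separately.

We will first resolve inorganic phosphate from LPA in the saved aqueous phases by chromatography. The dephosphorylated fraction will be the digest's phosphate counts minus the blank's, all divided by input counts. Organic phases will be examined on primuline-stained plates developed in hexane/diethyl ether/acetic acid (60:40:1), with monoglyceride, diglyceride and fatty acid markers.

If either stock contains monoglyceride, both will be purified by preparative TLC and stained again before dosing, since fatty acid controls would not account for its effects on the cells.

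Most importantly, all curves will use measured concentrations, calculated as LPA counts in the final stock / (decay-corrected PA specific activity × stock volume). We will report each stock's composition alongside the potency ratio.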